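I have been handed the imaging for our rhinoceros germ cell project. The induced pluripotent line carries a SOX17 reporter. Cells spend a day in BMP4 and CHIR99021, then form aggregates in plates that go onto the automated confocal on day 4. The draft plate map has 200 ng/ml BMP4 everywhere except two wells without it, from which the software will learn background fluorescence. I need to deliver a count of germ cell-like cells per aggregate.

Those two wells cannot define background, because their cells have already received BMP4 alongside a WNT agonist. In some lines, further BMP4 then suppresses germ cell formation, even though specification needs BMP. I could be teaching the software to erase our best aggregates.

I will take the threshold from undifferentiated cells and reporter-free aggregates instead. I will also redraw the plate with equal replication at 0, 10, 50 and 200 ng/ml, comparing positive fractions and counts. Evidence that zero can win is slim, so I will repeat the run and stain the winner for germline markers.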